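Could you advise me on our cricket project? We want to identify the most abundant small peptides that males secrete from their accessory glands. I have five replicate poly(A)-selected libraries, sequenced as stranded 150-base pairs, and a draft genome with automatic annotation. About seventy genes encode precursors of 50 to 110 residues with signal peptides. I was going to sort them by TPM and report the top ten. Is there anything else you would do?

I would rank them on coding-sequence (CDS) depth. Your CDSs span only about 150 to 330 bases, and such genes can carry most of their reads in a long 3′ untranslated region (UTR). Ordinary TPM credits all those reads, so a scarce peptide could make your top ten. Dividing by transcript length does not repair uneven coverage.

1. Map to the genome with a splice-aware aligner. Check every candidate's CDS boundaries against the reads, since automatic annotation often misdraws or omits small genes.

2. Count from the precursor's start codon to its stop codon only. This is the essential change, because default exon counting includes UTRs. Split multimapping reads fractionally, and pool paralogues you cannot distinguish.

3. Compute depth as aligned bases inside the CDS divided by CDS length, counting overlapping mates once. Counting whole fragments would favour the shortest CDSs. Do not quantify against extracted CDSs, as yours are about as short as library fragments.

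4. In each library, compute CDS-based TPM = 1,000,000 × gene depth / summed depth of all coding genes. Rank by the mean of your five replicates.

5. Keep ordinary TPM and the ratio of 3′ UTR depth to CDS depth as diagnostics. No cutoff is established, so compare transcripts of similar length within a library. A widespread 3′ excess suggests degraded RNA combined with poly(A) selection. An isolated excess suggests something specific to that gene, or faulty annotation or mapping.

6. Open the coverage tracks for all your leaders and any gene that moves sharply. Confirm that reads cover the mature peptide. Where UTR reads explain a disagreement, use the CDS rank.

If coverage is even, the lists should broadly match. The correction has not been benchmarked, and it misses differences in translation, processing and stability, so compare it with mass spectrometry of the secretion if you can.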